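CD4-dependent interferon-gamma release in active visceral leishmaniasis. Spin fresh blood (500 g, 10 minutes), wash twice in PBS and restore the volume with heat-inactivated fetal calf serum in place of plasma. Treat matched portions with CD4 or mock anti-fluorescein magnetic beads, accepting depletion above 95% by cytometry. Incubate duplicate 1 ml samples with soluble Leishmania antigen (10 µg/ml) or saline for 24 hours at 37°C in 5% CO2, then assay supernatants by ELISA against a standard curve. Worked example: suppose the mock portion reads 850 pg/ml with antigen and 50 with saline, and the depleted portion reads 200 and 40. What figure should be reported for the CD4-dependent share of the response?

If the figure were wrong despite good depletion and a sound standard curve, the cause would lie in a step those checks cannot see. One candidate is plasma removal, which might take away factors that support the response. However, T cell recognition of soluble antigen requires presenting cells, which are retained, and does not require complement or antibody. The mock portion also responds at seventeen times background after washing, so the response is clearly not hidden. Both portions receive the same serum replacement, and a shared change in magnitude would cancel in the ratio.

Another candidate is loss of monocytes, which carry some CD4, making presentation weaker in the depleted portion. Their CD4 level is much lower than that of T cells, and the loss would have to be large enough to limit the remaining responders. That is unlikely to dominate, and the existing cytometry can show monocyte recovery.

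Each portion should be corrected with its own saline value. The mock response is 850 − 50 = 800 pg/ml, and the depleted response is 200 − 40 = 160 pg/ml. The figure to report is (800 − 160)/800, or 80% of antigen-specific interferon-gamma release being CD4-dependent in plasma-replaced blood. This includes any release by other cells that requires CD4 help.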